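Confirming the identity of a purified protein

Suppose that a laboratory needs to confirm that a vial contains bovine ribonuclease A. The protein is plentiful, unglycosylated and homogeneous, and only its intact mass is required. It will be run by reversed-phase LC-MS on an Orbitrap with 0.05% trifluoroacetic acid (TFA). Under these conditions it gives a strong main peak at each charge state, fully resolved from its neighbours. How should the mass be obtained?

Electrospray turns a protein into a series of multiply charged ions, and some of them carry TFA from the mobile phase. These adducts appear above the parent at n × 113.993/z, where n is one to three and z is the charge. At a charge of ten, the first is about 11.4 m/z units higher.

Adducts become a problem when many forms of a protein share the spectrum. With intact human chorionic gonadotropin, for example, they split the signal and crowd the glycoform peaks. There it is worth comparing minimum-energy All Ion Fragmentation and in-source collision-induced dissociation against no dissociation, and changing to difluoroacetic acid if interference remains and resolution can be spared.

The ribonuclease sample, however, holds one species with a strong, resolved parent peak. An adduct beside that peak hides nothing of interest and does not move it. Extra sensitivity would not change the identification.

Use the ordinary TFA run. Average the spectra across the chromatographic peak, deconvolute them, and compare the parent mass with the expected value, allowing for disulfide bonds.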